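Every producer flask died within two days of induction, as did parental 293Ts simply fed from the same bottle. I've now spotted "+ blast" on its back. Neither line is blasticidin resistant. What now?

Take that bottle out of use and restart from unexposed cells in fresh medium. Blasticidin almost certainly killed them: neither line is resistant, the timing fits, and the parentals died without being induced. Discard the exposed flasks through your usual biological waste route, along with their harvests, since any survivors aren't worth nursing back.

If you have a producer culture that never saw the bottle, expand that. Otherwise, thaw a vial into its normal maintenance medium, keeping expression switched off, and give it two or three passages before inducing. Expect to lose one to two weeks, depending on scale. If it's your last vial, freeze several more before committing cells to production. Replace the parentals too if all of them were exposed.

Make the new medium from an unopened base bottle and clearly identified supplements, using tetracycline-free serum if your system is Tet-regulated. While the producers expand, feed a well of healthy parentals with it for two or three days. For confirmation, give a neighbouring well the suspect medium, and only that one should die. In the unlikely event that both do, check the shared serum and supplements, look for contamination, and check the incubator. Once the new medium passes, repeat your induction unchanged, because nothing here points to a fault in the protocol.

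Find out whose bottle it was and whether it was used for other cultures, aliquots or freezing medium, as recently frozen stocks could have been exposed too. From now on, mark selection media on the cap and front with coloured tape and keep them on a separate shelf.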